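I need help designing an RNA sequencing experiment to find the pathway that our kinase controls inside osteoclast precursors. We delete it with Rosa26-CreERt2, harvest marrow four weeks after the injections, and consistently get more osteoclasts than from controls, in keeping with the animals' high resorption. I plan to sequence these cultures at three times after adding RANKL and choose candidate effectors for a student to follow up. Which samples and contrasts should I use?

Cultures like yours come from cells that have both lost a kinase and spent a month in a mutant body. Signals from other tissues can leave precursors primed or differently represented, and that alone could generate your whole phenotype. Sequencing would then give your student convincing osteoclast genes that the kinase does not control from within.

Before buying libraries, prepare macrophages from uninjected Cre-positive and Cre-negative littermates. Expose half of each preparation to 300 nM 4-hydroxytamoxifen for 72 hours and half to vehicle. Check that the kinase is gone, then assay differentiation and resorption, including a nonsaturating RANKL dose. Subtract the treatment effect in Cre-negative cells from that in Cre-positive cells, and judge its confidence interval against your usual increase.

If the phenotype returns, sequence those four groups and test the genotype-by-treatment interaction at each time, pairing samples by mouse. If it is clearly absent despite efficient deletion, spend the money on finding the responsible cells with lineage-restricted Cre lines. Other cell types become the leading candidates, though earlier progenitors remain untested.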